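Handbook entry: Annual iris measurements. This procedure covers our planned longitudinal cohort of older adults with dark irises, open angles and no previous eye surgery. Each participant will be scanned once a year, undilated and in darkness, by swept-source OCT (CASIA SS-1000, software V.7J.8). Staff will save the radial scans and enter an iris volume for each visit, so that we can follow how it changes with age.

1. Hold back the displayed iris volume. Even with good images, it averages 7-10% less than an expert's tracing.
2. Open all 128 slices in the editor, since almost every one loses the iris root and about half or more lose the pupil margin.
3. Redraw the iris from the pupil margin to the ciliary body junction, and repair any stray posterior border, to include the omitted tissue.
4. Apply no standard offset, because the deficit differs greatly from eye to eye.
5. Recompute the volume at every visit, and enter only that value.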